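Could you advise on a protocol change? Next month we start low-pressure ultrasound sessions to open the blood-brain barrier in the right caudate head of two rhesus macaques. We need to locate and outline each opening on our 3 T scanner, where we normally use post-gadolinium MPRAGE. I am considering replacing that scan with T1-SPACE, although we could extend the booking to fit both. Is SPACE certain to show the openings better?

No, so extend the booking. Relying on MPRAGE alone does risk missing openings in macaque deep gray matter, and SPACE can show them as distinct bright spots. But support comes from limited visual comparison in the striatum on a Siemens Prisma, and other labs' results are mixed. Tuning and injection timing may alter the outcome, and improved outline accuracy is unproven. Even the reason is unsettled: suppression of flowing blood may help, or the sequence may respond more to low tissue concentrations.

Set up SPACE with TR 700 ms, TE 6.4 ms, a 128 × 128 × 96 mm field of view and 0.5 mm isotropic voxels. Give the post-contrast MPRAGE the same resolution and a similar duration.

On each day, finish the anatomical MPRAGE and any oxygenation imaging before contrast. A practical time to inject is about 2.5 hours after sonication, using 0.2 mL/kg of gadolinium agent. Check the vial's concentration to make sure that volume delivers your intended dose. Start imaging after a fixed delay and acquire both sequences. Do this in two to four scheduled sessions, reversing the order each time.

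Align both images with the anatomy. Have someone blinded to the session details trace enhancement by hand, searching the beam path and its mirror without knowing which was treated. Review candidates in three planes and across hemispheres, because SPACE can leave slow veins bright and does not reliably suppress capillary blood.

For each sequence, subtract the mean mirror-region signal from the mean target signal and divide by the noise standard deviation. Compare those values, the tracings, and the false foci on the left. Should the advantage track acquisition order, compare again with equal delays after injection.

Adopt SPACE for outlining if it wins whether run first or second. Otherwise, stay with MPRAGE, subtracting the baseline and masking vessels where necessary.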